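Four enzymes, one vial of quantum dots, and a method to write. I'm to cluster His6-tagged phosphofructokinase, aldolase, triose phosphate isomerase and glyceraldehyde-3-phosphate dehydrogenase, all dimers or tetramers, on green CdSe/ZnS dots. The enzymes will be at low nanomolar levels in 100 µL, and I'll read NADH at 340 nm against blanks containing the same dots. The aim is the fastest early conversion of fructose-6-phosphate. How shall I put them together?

The dots absorb at 340 nm, but the matched blanks will account for that. I'm more interested in the fact that my catalysts will be tying their own scaffold together. A network made of quick, lasting contacts gets no opportunity to shuffle, so members that join at about the same stage probably remain near each other.

I want aldolase within easy reach of the kinase's product, and the last two enzymes close to the trioses. If I pick up tubes as they come out of the freezer box, or pool them, I could get a slower cluster and record its rate as the limit of this set.

I couldn't have deduced the best direction from that. It is an empirical point that pathway order can beat premixing, whereas reverse order can fall below it. The ranking rests on one cascade, and experience elsewhere is uneven, so I need my own numbers.

Tube A will start with buffer and all the dots, then receive kinase, aldolase, isomerase and dehydrogenase, each followed by gentle mixing and 10 minutes' rest. Tube B will alternate a quarter of the dots with each enzyme, dots first, at 10-minute intervals. That can improve flux again, presumably because fresh surface captures more enzyme. C will be premixed, and D will have no dots. I'll make three of each, match enzyme concentrations and final incubation, turn the shaker off, and write up the fastest.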